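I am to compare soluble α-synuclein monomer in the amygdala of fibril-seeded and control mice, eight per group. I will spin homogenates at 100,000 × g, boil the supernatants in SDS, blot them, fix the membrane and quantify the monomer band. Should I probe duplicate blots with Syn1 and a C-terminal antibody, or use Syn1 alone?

People usually worry that this small protein washes off the membrane, but my fixation step deals with that.

I would be reading amount from a single binding site in tissue that contains aggregates. That misleads when packing covers the site in one group more than in the other. In seeded tissue sections, Syn1 probably overstates loss for this reason, since its epitope, residues 91–99, borders the fibril core.

However, the packing has to survive until the antibody arrives. My fibrils stay in the pellet, and the band I want consists of single, unfolded chains. No fibril remains there to hide anything.

Syn1 alone will do. I will load equal protein, keep exposures in the linear range and report the result as soluble monomer.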